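A fluorescent dye assay is meant to reveal whether red light raises nitric oxide in retinal cells. In buffer with pyruvate the signal rises, but in fuel-free buffer it doesn't, possibly because respiration lacks input. An underfed system can pass for an unresponsive one.

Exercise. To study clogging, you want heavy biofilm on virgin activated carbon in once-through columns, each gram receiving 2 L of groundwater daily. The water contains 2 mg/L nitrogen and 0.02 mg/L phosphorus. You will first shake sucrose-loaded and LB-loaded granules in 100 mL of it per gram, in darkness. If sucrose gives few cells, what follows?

Solution. The flask corresponds to the depleted buffer, although here the fuel is present and minerals are probably lacking. Concluding that these bacteria grow poorly on sucrose would therefore undersell it, and adding more sugar wouldn't help.

Limitation depends on the amount supplied over time. Eight days of flow provide 32 mg nitrogen and 0.32 mg phosphorus per gram, 160 times the flask's stock, and above the roughly 1.2 and 0.26 mg required. In such columns, tightly held sucrose can produce several times the biofilm that LB does. Load 24 mg per dry gram for 24 hours, rinse, start the flow, and measure clogging near day eight, before the biomass recedes.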